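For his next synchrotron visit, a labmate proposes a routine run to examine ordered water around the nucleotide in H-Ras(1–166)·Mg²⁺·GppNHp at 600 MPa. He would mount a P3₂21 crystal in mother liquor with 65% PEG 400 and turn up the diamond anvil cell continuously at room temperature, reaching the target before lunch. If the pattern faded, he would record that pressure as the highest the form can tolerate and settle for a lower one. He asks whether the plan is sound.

A continuous ramp is the customary way to reach a target, but with this crystal form it destroys diffraction once the pressure passes 300 MPa. His fallback would then turn a consequence of his schedule into a supposed property of the crystals, and he would give up about half of the range he wants.

His medium is suitable, and only the timing needs to change. He should mount the crystal a day early, compress it to about 200 MPa and keep it there overnight. The following morning, he can proceed to 600 MPa, inspect a test image and collect. With that treatment, these crystals can diffract well at 500 MPa and higher, although the reason remains unsettled.

He should not rely on ramping straight up and waiting afterward, since it is not known whether that works. If he has a spare cell, he can leave a failed crystal at the target overnight and probe an unexposed region, where recovery would show that waiting there suffices. For the main data set, he should revise the plan to include the night at 200 MPa.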